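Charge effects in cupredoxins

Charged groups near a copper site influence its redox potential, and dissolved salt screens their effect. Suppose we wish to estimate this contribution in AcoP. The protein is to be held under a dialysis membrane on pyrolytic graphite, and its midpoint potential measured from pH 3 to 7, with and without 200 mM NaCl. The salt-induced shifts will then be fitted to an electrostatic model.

The model needs potentials from stable waves, so begin by finding which conditions supply them. Filling the whole grid with one film seems reasonable, since dissolved AcoP remains folded down to pH 2.8. On graphite, however, little of its wave survives at pH 3.5 or below. Informal experience suggests that it stays missing back at pH 4.8, in which case a later weak response could be wrongly blamed on salt. The neutral end also needs attention: at pH 7 the wave is unstable, although 200 mM NaCl stabilizes it.

Proceed as follows at each salt concentration.

1. Scan two films at pH 4.8 until their waves are steady.
2. Expose one to a target pH for as long as a measurement takes, leaving the most acidic target until last.
3. Return it to the starting buffer and rescan at intervals.
4. Transfer the second film on the same schedule, always at pH 4.8.
5. Divide each film's baseline-corrected peak current by its initial value. Matching fractions permit reuse. If the exposed film stays lower, try a fresh film per pH, descending in small steps.
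6. Where the wave is stable, average the oxidation and reduction peak potentials to obtain the midpoint.

The salt shift at each pH is the midpoint with NaCl minus the midpoint without it.

Why should an acid-tolerant protein fall silent in acid? Probably its structure changes on the surface. On carboxyl-terminated gold, AcoP still adsorbs at pH 2.8, and the dried film's amide I infrared band is shifted relative to pH 4.8. An orientation unsuited to electron transfer could also account for the loss, and whether the protein itself is inactive remains unknown.

Either explanation leads to the same choice. Fit the model only at pH values where both salt conditions give stable waves, and leave the rest of the grid out.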